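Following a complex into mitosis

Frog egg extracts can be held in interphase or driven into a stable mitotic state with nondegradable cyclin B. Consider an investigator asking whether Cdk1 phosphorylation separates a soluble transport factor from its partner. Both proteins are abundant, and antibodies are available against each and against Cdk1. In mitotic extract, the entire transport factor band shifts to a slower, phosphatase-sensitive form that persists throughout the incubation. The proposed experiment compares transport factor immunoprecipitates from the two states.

Immunoprecipitate the transport factor as proposed, and measure how much partner accompanies it.

This design can mislead when a change exists only in the small minority of complexes attached to a kinase. The overall loss then equals roughly the attached fraction times the proportion disrupted, and it can be seen only by isolating the kinase and comparing the subunits on it. In this extract, however, the complete and lasting band shift shows that modified protein has accumulated throughout the pool. There is no unmodified majority to conceal the effect.

1. Split one batch of extract. Add cyclin B to one portion and buffer to the other, and confirm the shift.
2. Dilute both in the same cold buffer, chosen to preserve the interphase complex and supplemented with phosphatase inhibitors. Save input samples.
3. Incubate equal amounts with beads carrying an antibody that binds both forms of the transport factor. Prepare IgG controls in parallel.
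4. Wash all beads identically and elute.
5. Blot inputs and eluates for both subunits, keeping exposures unsaturated. Verify that input amounts match and that the mitotic bait is still shifted.
6. Subtract background and divide the partner signal by the transport factor signal. Express the mitotic ratio relative to the interphase ratio.
7. Repeat with independent extracts, including a portion given a Cdk1 inhibitor before the cyclin.

The result can be read at face value. If half the complexes come apart, the ratio should fall by about half. A decrease prevented by the inhibitor shows dependence on Cdk1 activity, although another mitotic kinase downstream could be directly responsible. An unchanged ratio is good evidence that phosphorylation does not substantially separate the pair under these conditions.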